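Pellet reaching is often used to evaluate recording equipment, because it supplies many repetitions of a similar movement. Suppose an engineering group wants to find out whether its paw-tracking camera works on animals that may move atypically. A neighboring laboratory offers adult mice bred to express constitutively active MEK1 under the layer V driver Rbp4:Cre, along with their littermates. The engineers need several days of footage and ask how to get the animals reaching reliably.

Remove chow for only 2-4 hours before one daily 5-minute session, and feed all mice freely otherwise. Rbp4:Cre also recombines in liver, so these mutants have enlarged livers, and ordinary rationing can sicken or kill them even with a 90% weight floor. The extra liver mass may also conceal wasting.

Offer sucrose pellets for at least a week beforehand, then pilot a two-hour fast. Inspect body condition daily, stopping the fasts and calling a veterinarian if illness appears. If the footage shows reduced activity, label its cause as possibly systemic.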